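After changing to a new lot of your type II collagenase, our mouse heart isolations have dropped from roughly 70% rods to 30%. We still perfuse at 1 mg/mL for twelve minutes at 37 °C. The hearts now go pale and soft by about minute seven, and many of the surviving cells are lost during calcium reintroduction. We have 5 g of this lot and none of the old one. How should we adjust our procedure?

The new lot is most likely overdigesting your hearts. Softening by minute seven and poor calcium tolerance both fit, and crude collagenase lots vary considerably in collagenase and secondary protease activity. For the next heart, I'd use 0.6 mg/mL and stop when the tissue is swollen, pale and just soft to gentle forceps pressure, checking from minute five. Keep temperature and flow unchanged.

Compare the two certificates of analysis, which you can request by lot number. To match collagenase activity, multiply your old concentration by the old units per milligram divided by the new, and use that as your starting point if available. Look at the caseinase, clostripain and tryptic activities too, since higher values can damage cells even when collagenase units match. If you add trypsin or another protease, reduce or omit it.

Digestion also continues after you cut the heart down, so transfer it promptly into stopping buffer with 5 to 10% serum, triturate gently with a wide-bore pipette, and remove the enzyme after the cells settle. Restore calcium in steps, such as 0.1, 0.2, 0.5 and 1 mM, about four minutes apart.

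Count rods before and after calcium reintroduction to guide the next attempt. If the heart still softens early and calcium kills the cells, drop to 0.4 mg/mL. If it remains firm and releases few cells, but those look healthy, add two minutes or try 0.75 mg/mL. Firm patches in an otherwise soft heart suggest bubbles or a cannula placed too deep. If digestion looks right but survival remains poor, make fresh buffers and verify the temperature at the cannula tip.

Three or four hearts should tell you whether the lot is workable. If it is, store it dry and cold in small portions, and let each warm before opening to avoid condensation. If it isn't, send us both lot numbers and your counts, and ask about a sample of a closer match.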